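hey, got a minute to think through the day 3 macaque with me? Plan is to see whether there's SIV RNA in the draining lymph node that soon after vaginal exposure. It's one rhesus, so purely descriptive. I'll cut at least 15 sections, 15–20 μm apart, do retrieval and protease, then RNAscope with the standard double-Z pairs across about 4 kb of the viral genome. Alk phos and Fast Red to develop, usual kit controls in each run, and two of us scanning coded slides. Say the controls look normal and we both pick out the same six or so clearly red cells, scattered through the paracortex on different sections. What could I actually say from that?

Let's start with what differs between our test slides and the negative control. One thing is area. Six cells in fifteen sections is about 0.4 per section, so a single control section would be blank roughly two-thirds of the time even if those cells were background. The other is sequence, since the kit's bacterial probe can't test whether SIV probes bind something in rhesus tissue.

So could background make all six? Amplification needs two probes bound side by side, and a stray event gives one dot. A clearly red cell takes many such events together, with its neighbours staying blank, which is very unlikely without real target. Endogenous phosphatase should tend to follow structures such as vessels and appear on the control too, while precipitate rarely respects cell outlines. If we see clustered or confluent signal around a nucleus, neither is a good explanation. An unexposed rhesus node would be useful corroboration, but I'd expect it to be blank.

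Next, could we be seeing carried inoculum? Captured virions generally give discrete dots, whereas signal filling a paracortical cell favours viral transcription. That affects how firmly we say "infected", but either way it is SIV RNA.

We can therefore say that rare SIV RNA-positive cells were present in this animal's draining node paracortex three days after vaginal exposure, consistent with early infected cells. We'd report the count, area examined and images. We can't establish their cell type, whether they became infected there or migrated in, whether they release infectious virus, or how typical this timing is.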